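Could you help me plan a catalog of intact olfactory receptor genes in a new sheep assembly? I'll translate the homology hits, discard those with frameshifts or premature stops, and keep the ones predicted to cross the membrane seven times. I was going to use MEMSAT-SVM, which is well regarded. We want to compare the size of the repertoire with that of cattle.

Filtering with one reputable predictor turns its miscounts into apparent gene losses. Olfactory receptors are G protein-coupled receptors, and in one human set and pipeline, MEMSAT-SVM finds seven helices only about half the time despite its good general score. That may or may not hold for your sheep sequences. Laboratories differ even on the order of the tools, so measure it yourself.

Use curated annotation where it exists, and otherwise CCTOP, whose consensus is constrained by experimental evidence.

If you want one fast tool, collect about 50 full-length mammalian olfactory receptors with well-supported counts, spanning the major subfamilies. Put them through your own scripts with MEMSAT-SVM, HMMTOP and TMHMM. A program that gets about nine in ten or more right, without stumbling on any subfamily, can count the rest. For one that falls short, trace a few misses through settings, trimming and output parsing, and stay with CCTOP if that does not fix them.

Process sheep and cattle identically, and send candidates with unexpected counts to manual review before removing any from the catalog.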